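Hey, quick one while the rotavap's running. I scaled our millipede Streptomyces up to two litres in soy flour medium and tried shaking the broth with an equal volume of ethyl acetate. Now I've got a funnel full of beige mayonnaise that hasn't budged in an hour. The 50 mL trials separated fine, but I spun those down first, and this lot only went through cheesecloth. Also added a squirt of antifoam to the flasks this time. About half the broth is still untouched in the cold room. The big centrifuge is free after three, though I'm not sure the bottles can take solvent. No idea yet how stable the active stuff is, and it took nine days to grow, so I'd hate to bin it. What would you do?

Keep it all, it should be recoverable. Cells and soy fines are probably stabilising the emulsion, perhaps helped by the antifoam, so I'd spin the untouched broth at three and extract it as in your trials.

For the mayonnaise:

- Stir in NaCl, roughly 100 g per litre of broth, and give it 20 minutes. Try 10 mL first.
- If it holds, filter through a 2 to 3 cm Celite pad with gentle vacuum in the hood. Rinse with ethyl acetate and let the filtrate separate. Removing the solids is the likeliest cure.
- Spin any stubborn remainder only if the bottles, seals and centrifuge are approved for ethyl acetate. Avoid polycarbonate and polystyrene.

Meanwhile, keep it on ice and out of the light, but not in an ordinary fridge or cold room, since it's flammable. Skip heat and pH changes while stability is unknown.

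For the clarified half, use gentle inversions with three portions of about a third of a volume each. Save the pellet and Celite cake and soak them in methanol or acetone, since Streptomyces actives often stay with the mycelium.

Dry the ethyl acetate over sodium sulfate and evaporate at about 30 °C. Assay every fraction, including the spent aqueous, before binning anything, and include an extracted medium blank with antifoam, which can carry through.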